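On a quick reading, I would take sparse overnight plates to mean dead bacteria. Yet cells stressed by overproducing fatty acids can keep forming colonies for days, probably because injured ones restart late. Any deadline suited to vigorous cases risks recording sluggish ones as failures.

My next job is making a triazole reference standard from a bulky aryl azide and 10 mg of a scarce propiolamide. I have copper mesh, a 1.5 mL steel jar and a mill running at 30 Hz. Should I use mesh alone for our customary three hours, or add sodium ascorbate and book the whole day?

Those three hours weren't chosen for crowded molecules, and a slow process stopped early looks like a poor one. My hindered pair corresponds to the stressed strain, and workup to the morning count. I would sacrifice alkyne that could still have become product. Unlike the plates, though, this system calls for an additive as well as patience, which the analogy couldn't tell me.

Although the copper is already metallic, ascorbate can roughly triple the three-hour yield, possibly by releasing and preserving Cu(I). On limited evidence, adding it and milling for eight hours can turn about a tenth into over three quarters. I'll book the day, use one equivalent of ascorbate with 1.5 of azide, 80 mg of mesh and 0.23 µL of dichloromethane per milligram of solids, and sample at three, six and eight hours, continuing while conversion rises.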